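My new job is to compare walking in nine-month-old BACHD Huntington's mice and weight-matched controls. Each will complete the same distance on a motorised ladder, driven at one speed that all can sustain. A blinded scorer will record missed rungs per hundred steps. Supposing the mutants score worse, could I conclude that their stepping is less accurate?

This is one score standing for motor ability, so I should ask whether an unrelated habit could shift it and single out one group. On poles and beams, impaired BACHD mice can beat controls, perhaps through hurrying or sliding. That varies between laboratories, and I'd check it here before trusting a timed crossing.

But for haste to pass as skill, the mouse must choose its pace and get credit for arriving early. Here the motor sets the pace, and time never enters the score. Nor could extra misses come from travelling faster than the controls. I'll run the ordinary comparison, and report a reliably higher miss rate as less accurate stepping at that speed.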